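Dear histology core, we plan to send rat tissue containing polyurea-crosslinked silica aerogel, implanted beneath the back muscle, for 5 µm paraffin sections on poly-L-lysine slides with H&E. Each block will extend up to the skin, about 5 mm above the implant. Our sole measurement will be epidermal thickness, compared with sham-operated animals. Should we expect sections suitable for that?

Yes, you should. Your request does involve passing a lightly attached slice through liquids, which can carry such layers away. Fresh coatings on filtration membranes can peel in water, probably for want of close contact with their support.

Likewise, this aerogel readily comes off poly-L-lysine early in staining, whereas egg albumin-coated glass retains it. To mislead you, though, the loss must affect something you score, such as the implant or the cells clinging to it. Your epidermis lies millimetres away and adheres to the slide independently.

We will therefore use poly-L-lysine and our normal H&E schedule. Expect an implant-shaped gap deep in many sections, which says nothing about resorption. Measure the epidermis perpendicular to its surface, at matching sites in both groups, just as you normally would.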